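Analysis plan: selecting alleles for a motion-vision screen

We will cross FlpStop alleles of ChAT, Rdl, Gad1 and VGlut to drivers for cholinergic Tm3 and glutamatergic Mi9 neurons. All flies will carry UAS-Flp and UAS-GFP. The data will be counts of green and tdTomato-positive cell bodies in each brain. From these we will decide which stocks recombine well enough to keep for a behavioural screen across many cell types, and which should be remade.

The usual analysis would average each allele's red fraction across drivers and reject low scorers, but this could discard sound stocks. A reporter within a gene may remain dark despite GAL4 and Flp, apparently when the cell silences that locus.

We will therefore assess every allele and cell type separately, recording predictions first. We expect little or no labelling from Gad1 in either type, VGlut in Tm3, or ChAT in Mi9. Rdl is a receptor, so its predictions will come from transcript data.

Each brain's score will be double-positive cells divided by GFP-positive cells, interpreted as a lower bound on inversion.

Every allele predicted or found to be dark will also be crossed to nSyb-GAL4 with UAS-Flp. Each specific driver will be checked with an allele known to label its cells. When both controls label, we will retain the stock and report the zero. Only alleles that also fail pan-neuronally will be investigated for replacement.

Silencing is unproven and the evidence covers few pairings. Any claim about inversion in dark cells will require orientation-specific PCR on sorted cells.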